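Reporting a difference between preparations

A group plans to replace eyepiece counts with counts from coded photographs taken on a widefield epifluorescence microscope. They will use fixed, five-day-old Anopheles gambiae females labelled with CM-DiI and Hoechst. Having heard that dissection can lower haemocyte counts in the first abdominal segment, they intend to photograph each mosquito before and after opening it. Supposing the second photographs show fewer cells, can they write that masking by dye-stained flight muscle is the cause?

They can call it the probable cause, but no more. Dissection can lower first-segment counts, and torn flight muscle can take up CM-DiI. Paired photographs would show whether counts drop, yet a cell missing from a bright patch could have been either hidden or knocked away.

Given such a drop, they should write, "Counts were lower after dissection, most likely through masking by stained muscle, although some cells may have been displaced." For the junction and first segment, they should report the counts from photographs taken through the intact dorsal cuticle.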